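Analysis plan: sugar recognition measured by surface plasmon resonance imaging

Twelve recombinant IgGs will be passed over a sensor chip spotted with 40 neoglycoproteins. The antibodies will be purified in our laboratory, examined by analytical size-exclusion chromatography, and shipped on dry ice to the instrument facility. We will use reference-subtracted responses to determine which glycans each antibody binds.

Each IgG will receive trehalose to 0.2 M before freezing and will be thawed once, with sample and running buffers matched. Unprotected freezing can create apparently specific binding that chromatography misses and reference subtraction leaves intact. Sample acceptance will therefore depend on the chip. Since susceptible spots have not been established for this instrument, we will locate them by comparing an anti-protein IgG before and after repeated freezing in plain PBS. Antibodies binding only those spots will remain unassigned until a fresh preparation is tested.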